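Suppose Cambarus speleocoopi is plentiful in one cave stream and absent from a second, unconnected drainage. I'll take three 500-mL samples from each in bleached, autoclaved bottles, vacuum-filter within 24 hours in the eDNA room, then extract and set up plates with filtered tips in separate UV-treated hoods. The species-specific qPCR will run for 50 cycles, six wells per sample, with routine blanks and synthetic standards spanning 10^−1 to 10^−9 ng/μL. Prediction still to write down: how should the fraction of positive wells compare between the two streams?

Let's start with what lights up a well: any amplifiable copy of the target sequence, whether it came from a crayfish, another sample or a standard. With no animals and no water connection, the second stream has no natural supply, so we would need carryover to make it look occupied.

Our strongest source is the top standard. For a fragment of a few hundred bases, 0.1 ng/μL is roughly a few hundred million copies per microlitre, so a trace could matter. But to erase the contrast, it would have to reach many of that stream's 18 wells despite separate hoods and filtered tips, and to mislead us it would also have to miss the blanks. That is unlikely. Carryover between water samples involves far less DNA, and the bottles are bleached. Running 50 cycles can reveal a stray copy but cannot create one.

Could we lose the real signal instead? Dilution or inhibition might cost us some wells, but with plentiful animals and prompt filtration, losing all three samples is unlikely.

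So we write down a clearly higher positive fraction in the occupied stream, probably most of its 18 wells, and zero or very nearly zero in the other, with clean blanks.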